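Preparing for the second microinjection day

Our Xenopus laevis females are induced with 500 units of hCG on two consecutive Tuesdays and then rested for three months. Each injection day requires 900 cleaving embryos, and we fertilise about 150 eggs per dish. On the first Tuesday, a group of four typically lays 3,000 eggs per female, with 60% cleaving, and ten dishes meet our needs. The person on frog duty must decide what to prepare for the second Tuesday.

1. Confirm that ethical approval covers both inductions. A second ovulation raises corticosterone further, although levels recover with rest.

2. On the first Tuesday, log each female's egg count, N, and her cleavage proportion, p, from about 200 eggs. These are the basis of the forecast.

3. Expect N eggs from her again. The ovary holds oocytes at every stage, so the earlier ovulation does not appreciably shrink the next clutch.

4. Forecast cleavage as 0.65 × p. This is the step that matters most, because a full-sized clutch may still fertilise less well. Our usual 60% becomes 39%, so repeating ten dishes would give fewer than 600 embryos.

5. For E embryos, inseminate E / (0.65 × p) eggs. Here, 900 / 0.39 is about 2,300 eggs, so prepare 16 dishes. If a project already uses every egg, add females and keep the dishes per female constant, since there are no spare eggs to fill more.

6. Spread the dishes across several females, with one clutch per dish. Both egg number and cleavage vary widely, and separation lets you identify a failed clutch.

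7. Count cleaving eggs early and fertilise more if necessary. A shortage found late in the day is hard to repair.

8. Include eggs from rested females, fertilised that day with the same sperm. If these also do badly, suspect the sperm or conditions before blaming re-induction.

9. After several cycles, replace 0.65 with mean second-Tuesday cleavage divided by mean first-Tuesday cleavage. The evidence for reduced cleavage is weaker than that for unchanged yield, and the true factor may be nearer 0.8. It also comes from eggs laid into saline, so it may not transfer to squeezed eggs with high fertilisation rates.

10. Return the females to their full rest. These expectations apply to young, well-fed X. laevis and do not cover continuous weekly induction, lifelong use or other species.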